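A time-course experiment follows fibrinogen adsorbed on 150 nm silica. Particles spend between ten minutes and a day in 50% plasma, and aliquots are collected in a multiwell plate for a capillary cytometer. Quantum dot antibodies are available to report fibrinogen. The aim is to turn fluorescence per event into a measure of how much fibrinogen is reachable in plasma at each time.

Begin with what produces an event. At particle concentration n, an illuminated volume V holds N = nV particles, so 10¹¹/mL in 2 pL gives 200. One particle is lost in noise, so raise n until scatter clears a probe-only blank, then fix all settings.

Suppose each particle carries E epitopes, a fraction a is reachable, and each bound probe yields signal q. At probe concentration c, background-subtracted fluorescence is

F = NEaq·cʰ/(Kʰ + cʰ),

where K is the half-saturating concentration and h is the Hill slope. The plateau is therefore NEaq.

At each time, titrate in buffer and 50% fibrinogen-depleted plasma, reading unwashed. N cancels, leaving a plasma-to-buffer plateau ratio of

R = (E′/E)(a′/a)(q′/q).

Washing plasma-exposed particles before buffer labelling tests E′/E. Adding plasma after labelling and washing tests q′/q. If both equal one and free fibrinogen is negligible, R measures relative accessibility.

Buffer-only staining assumes R = 1, whereas roughly 0.05–0.2 is expected, probably because loosely associated proteins screen epitopes. Few systems support that range, so determine R throughout your series.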